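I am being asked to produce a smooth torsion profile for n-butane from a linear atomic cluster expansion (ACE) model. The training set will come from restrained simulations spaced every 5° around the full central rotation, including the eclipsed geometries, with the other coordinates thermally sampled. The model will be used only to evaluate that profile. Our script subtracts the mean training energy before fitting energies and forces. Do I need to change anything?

The worry with a mean reference is what happens outside the data. Along azobenzene's torsion, an ACE model fitted that way predicts a nonphysical energy decrease after the training angles end. If I had only frames near one minimum and needed to climb an unsampled barrier, I would start by fixing the one-body terms to isolated-atom energies.

But my windows go all the way around, over every barrier. Each angle on the requested profile will have training geometries on both sides, and the bond lengths and bond angles will be sampled too. This is interpolation, and there is no unvisited barrier for the model to invent. Mean-centering is reasonable for that purpose and tends to give slightly lower test errors, so changing the reference would address a risk this job doesn't have.

I'll leave the script alone, fit the centered energies with the forces, and assess held-out frames drawn from around the rotation as usual. Then I'll report the profile relative to the anti minimum.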